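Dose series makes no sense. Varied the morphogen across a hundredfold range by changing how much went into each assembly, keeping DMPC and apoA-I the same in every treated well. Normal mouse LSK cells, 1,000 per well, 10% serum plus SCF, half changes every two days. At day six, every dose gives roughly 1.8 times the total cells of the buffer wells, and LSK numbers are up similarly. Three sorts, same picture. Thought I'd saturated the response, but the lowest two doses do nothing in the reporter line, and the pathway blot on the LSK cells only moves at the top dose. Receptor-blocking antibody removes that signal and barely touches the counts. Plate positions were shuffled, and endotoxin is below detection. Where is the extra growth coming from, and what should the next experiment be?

The growth most likely comes from the apoA-I/DMPC disks themselves, which can raise both total and LSK numbers in serum and SCF without any cargo. They are constant across treated wells and absent from buffer, and your reporter, blot and antibody results all argue against the morphogen. The mechanism is unknown, though cholesterol efflux or phospholipid supply could plausibly alter division or survival.

Next, compare buffer, mock-assembled empty disks and top-dose loaded disks, each titrated from your current amount down about thirtyfold. Match feeding and any residual detergent. Include matched apoA-I alone and DMPC vesicles alone, and count total and LSK cells on day six.

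Overlapping empty and loaded curves above buffer would confirm a carrier effect, and the component arms will show what it requires. If empty disks do nothing, test the morphogen's stock additives. From now on, calculate empty over buffer for the carrier and loaded over empty for the morphogen within each sort. Colonies can show progenitor activity, but check engraftment before calling the extra LSK cells stem cells.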